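A membrane researcher would naturally assume that an oil pretreatment good for lipid films is good for lipid-polymer films too. Yet the blend can leak when silicone oil is included, possibly because residue spoils the seal. Making the film again leaves the same oil in place.

Plating more anthers is similarly unlikely to rescue an eggplant line that forms no embryos on standard medium, whereas a different medium can, for reasons still unknown. Both failures belong to a pairing of material and procedure, so repetition is little help.

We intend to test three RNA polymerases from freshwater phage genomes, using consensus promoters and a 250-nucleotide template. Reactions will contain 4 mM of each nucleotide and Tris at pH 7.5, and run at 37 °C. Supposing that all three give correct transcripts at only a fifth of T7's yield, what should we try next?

The newcomers would have been judged solely on another enzyme's recipe, and anything working far from its optimum looks feeble. With buffer in place of oil or medium, more repeats could lead us to abandon sound enzymes.

Change pH first. Mined phage polymerases sometimes rise two- to sixfold to a sharp maximum near 6.5, so that value belongs in the earliest screen. A trial at 7.0 may show little, and activity can collapse again at 6.0. Titrate from 6 to 9 in half units, using 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, with a suitable alkaline buffer above. Compare purified RNA yields before discarding any candidate.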